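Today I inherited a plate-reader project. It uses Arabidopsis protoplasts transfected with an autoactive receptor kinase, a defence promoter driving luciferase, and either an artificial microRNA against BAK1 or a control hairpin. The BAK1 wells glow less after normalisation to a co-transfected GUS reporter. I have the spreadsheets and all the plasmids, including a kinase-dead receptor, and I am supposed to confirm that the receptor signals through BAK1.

GUS corrects for transfection, but it tells me nothing about how much receptor each cell retains. My instinct is that a quieter receptor should build up, as kinase-dead ones often do. Yet taking away a binding partner is a different intervention, and SOBIR1 levels drop in BAK1-silenced leaves. That is narrow evidence for predicting protoplast behaviour, so I need my own measurement.

I will scale up the transfections and compare receptor immunoprecipitated from equal protein inputs. If the microRNA reduces it, dim wells could simply reflect less receptor.

I will then omit the microRNA and add empty vector, wild-type BAK1, or untagged dominant-negative D416N or C408Y, titrating DNA until receptor amounts agree. Alongside luminescence, I need each receptor band's Pro-Q Diamond intensity over its subsequent Sypro Ruby intensity. Empty vector will define 100%, and the dead kinase will show the staining floor.

If the variants lower both light output and that quotient compared with wild-type BAK1, I can argue for a signalling role, though not for direct phosphate transfer. Afterwards I will try a ligand-induced response.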